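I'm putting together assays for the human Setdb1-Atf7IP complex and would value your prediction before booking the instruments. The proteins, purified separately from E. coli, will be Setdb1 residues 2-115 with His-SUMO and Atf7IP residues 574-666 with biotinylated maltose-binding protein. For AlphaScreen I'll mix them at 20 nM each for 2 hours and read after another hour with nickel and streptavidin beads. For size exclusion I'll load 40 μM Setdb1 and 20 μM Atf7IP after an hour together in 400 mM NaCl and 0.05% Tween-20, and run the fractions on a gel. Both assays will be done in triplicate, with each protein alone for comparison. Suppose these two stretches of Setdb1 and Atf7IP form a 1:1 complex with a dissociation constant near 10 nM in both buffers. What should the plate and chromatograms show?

Consider what a Setdb1 molecule meets in each assay. In the well, with 20 nM of each partner and a 10 nM dissociation constant, it spends about half its time bound, giving roughly 10 nM complex. Two hours should be ample for equilibration, and the beads then reinforce the pairing through multiple contacts.

Before injection it is far above the dissociation constant, so nearly every Atf7IP is occupied. The column dilutes it perhaps tenfold, but that still leaves micromolar protein. A molecule that lets go will rebind well before it can separate from its partner.

The bulky tags could obstruct binding or stick to each other, but your assumed affinity leaves a wide margin, and SUMO and maltose-binding protein have no expected mutual affinity at these concentrations.

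You should therefore see a strong AlphaScreen signal from the mixture and near-background readings from each protein alone. The column should give a complex of roughly 80 kDa, eluting ahead of monomeric Atf7IP fusion (roughly 55 kDa), followed by free Setdb1 fusion (roughly 26 kDa) containing about half the Setdb1 loaded. Elongated shapes may inflate the apparent masses, but the gel should show both proteins together in the early peak, with little free Atf7IP remaining.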